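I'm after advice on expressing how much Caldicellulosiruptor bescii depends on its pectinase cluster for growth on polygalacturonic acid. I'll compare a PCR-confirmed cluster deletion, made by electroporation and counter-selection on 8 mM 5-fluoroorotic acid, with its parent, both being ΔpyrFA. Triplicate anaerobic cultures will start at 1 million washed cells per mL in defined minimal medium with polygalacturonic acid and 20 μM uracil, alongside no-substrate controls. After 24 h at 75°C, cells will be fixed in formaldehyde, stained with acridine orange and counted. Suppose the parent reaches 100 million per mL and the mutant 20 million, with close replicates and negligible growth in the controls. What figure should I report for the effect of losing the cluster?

Let's put the numbers on the board. We start both strains at 1 million cells per mL. The parent increases 100-fold, or about 6.6 doublings, and the mutant increases 20-fold, or about 4.3 doublings. Before we assign that gap to the cluster, we should ask whether something else could be holding the mutant back.

One candidate is the uracil requirement. Both strains carry ΔpyrFA and get the same supplement, so that handicap is matched, although running out of uracil could cap the parent and shrink the difference. At 20 μM we have about 10^16 molecules per mL, or roughly 100 million per cell at the parent's final density. A small bacterium needs roughly a few tens of millions of pyrimidines for its RNA and DNA. We therefore probably have enough for the parent, and ample for the mutant.

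Another candidate is a secondary mutation picked up during electroporation or counter-selection, which PCR would miss. To explain the whole gap, it would have to remove about a third of the doublings. That is a substantial, chance defect, whereas we have deliberately deleted enzymes that cleave the very substrate supplied. Growing both strains on maltose would cheaply confirm the specificity, but the deletion is much the likelier cause. The negligible growth without substrate also tells us that carried-over nutrients aren't supporting the counts.

So we report that the deletion strain reached an 80% lower cell density than its parent after 24 hours on polygalacturonic acid, a fivefold difference, at 20 million versus 100 million cells per mL. Subtracting the inoculum gives 81%, which changes nothing. We should label this as density at 24 hours, because one time point doesn't give us a growth rate or final yield. We can add that the mutant still grew 20-fold, so its dependence on the cluster is strong but partial.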